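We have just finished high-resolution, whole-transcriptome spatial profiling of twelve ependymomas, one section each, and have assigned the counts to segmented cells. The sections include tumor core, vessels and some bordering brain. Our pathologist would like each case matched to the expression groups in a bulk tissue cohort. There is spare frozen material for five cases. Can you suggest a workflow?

Most people would begin by collapsing each section into one profile, as though it were a small bulk sample. However, its composition depends on where the blade passed and how well each cell's RNA was captured. A broad rim of brain can steer a case toward reference specimens that also contain brain.

Build the main profile from tumor cells instead. First, mark them using expression markers and inferred copy number, with histology as a cross-check. Drop normal glia, neurons, vessels, immune cells and boundary cells with mixed signals. Next, sum the retained raw counts by case, keeping a whole-section sum for comparison.

Quantile-normalize both sets to the cohort's log distribution and correct platform effects while protecting driver differences. Using the cohort's clustering genes and centering, project into its existing map and take the neighbors' group. Favor the tumor-cell answer if they differ.

The evidence across labs is uneven and may not carry over to your assay. Bulk-sequence the five spare pieces to check which construction recovers their groups.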